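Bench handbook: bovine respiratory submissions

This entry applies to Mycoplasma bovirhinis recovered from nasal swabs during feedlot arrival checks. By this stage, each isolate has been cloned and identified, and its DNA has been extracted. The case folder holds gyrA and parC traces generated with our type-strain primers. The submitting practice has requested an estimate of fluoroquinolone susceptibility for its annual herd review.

Our primers come from the type strain, so they can miss parC′, a divergent homolog common in Japanese field isolates.

1. Amplify and sequence gyrA, parC and parC′ with separate, specific pairs, because Ser80 often changes only in ParC′.
2. Predict low susceptibility when GyrA Ser83 and either homolog's Ser80 are substituted, because GyrA alone discriminates poorly.
3. Predict higher susceptibility only when all homologs present are wild type, because one clean trace says nothing about the other gene.
4. Spot-check calls against minimum inhibitory concentrations, because the role of parC′ rests on association.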